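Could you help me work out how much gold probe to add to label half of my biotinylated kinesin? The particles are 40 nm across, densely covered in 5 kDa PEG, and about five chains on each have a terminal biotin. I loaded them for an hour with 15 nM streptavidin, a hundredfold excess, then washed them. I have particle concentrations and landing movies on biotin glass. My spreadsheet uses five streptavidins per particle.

Fix that five before calculating a dose. Scarce biotins are shielded by surrounding PEG of equal length, which can reduce association to roughly 10²–10³ M⁻¹s⁻¹. Three quarters or more of your probes could lack streptavidin.

Rebuild them with 3 kDa background chains around the 5 kDa tethers, and increase streptavidin until landing rates level off. Compare initial, blank-subtracted rates at matched particle concentrations, well below the transport limit. Estimate loading as m = 5 × (rate/plateau rate), treating it as an upper bound. Base your kinesin titration on the active fraction, 1 − exp(−m).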